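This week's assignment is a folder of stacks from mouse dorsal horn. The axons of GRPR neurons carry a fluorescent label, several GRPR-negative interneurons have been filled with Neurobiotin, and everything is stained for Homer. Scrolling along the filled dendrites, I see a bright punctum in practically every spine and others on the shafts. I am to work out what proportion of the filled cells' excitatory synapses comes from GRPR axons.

The mention of GRPR makes me pause, because Homer misses many synapses onto those neurons, and counting them takes viral PSD95-tagRFP. Here, though, they only supply the boutons. The receiving cells show clear Homer throughout their spines, so I can use the stain I have.

I'll turn off the axon channel and mark puncta in spines and shafts across each filled tree. Then I'll restore it and count those facing a GRPR bouton. Dividing that number by all the marked puncta gives me the proportion.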